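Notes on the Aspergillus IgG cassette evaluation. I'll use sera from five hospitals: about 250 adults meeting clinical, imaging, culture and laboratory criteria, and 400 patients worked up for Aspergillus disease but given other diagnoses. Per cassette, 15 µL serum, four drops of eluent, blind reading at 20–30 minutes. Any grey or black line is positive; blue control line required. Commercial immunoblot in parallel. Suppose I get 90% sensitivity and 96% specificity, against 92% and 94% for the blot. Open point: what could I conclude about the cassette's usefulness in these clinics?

If I imagine this cassette disappointing in the clinic despite good control lines and blind reading, my first suspect is nonspecific binding. Rheumatoid factor, antinuclear antibodies or antibodies to other lung infections could produce a line, and the blue control would not reveal it. But my 400 comparison patients come from the very population in which the test would be used, so those interferences are already counted. Only 16 tested positive, from all causes combined. To pull specificity down to 90%, I would need 40, which is unlikely in the same clinics with the same referral pattern.

My next suspect is the case definition. If the laboratory criteria include Aspergillus serology, antibody-negative cases could be underrepresented, flattering both tests. I would check that neither the cassette nor the parallel blot determined the diagnosis, and state which serology did. With clinical, imaging and culture evidence also contributing, I expect this to trim absolute sensitivity at most modestly and to leave the comparison largely intact. I would not extend the figures to severely immunocompromised patients with invasive disease, who often make little antibody.

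The numbers themselves are reasonably tight, with rough 95% intervals of 86 to 93% for sensitivity and 94 to 98% for specificity. The likelihood ratios are about 22 for a positive and 0.10 for a negative. At my study's prevalence of 38%, both predictive values are about 93 to 94%. At 10% prevalence, a positive would be right about 71% of the time and a negative about 99%.

I would conclude that the cassette is a useful, rapid first-line antibody test in these clinics, with accuracy close to the immunoblot's. The two-point differences do not establish that either is better. A positive supports the diagnosis alongside imaging and mycology, while a negative still warrants further testing when suspicion is high, since about one case in ten is missed.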